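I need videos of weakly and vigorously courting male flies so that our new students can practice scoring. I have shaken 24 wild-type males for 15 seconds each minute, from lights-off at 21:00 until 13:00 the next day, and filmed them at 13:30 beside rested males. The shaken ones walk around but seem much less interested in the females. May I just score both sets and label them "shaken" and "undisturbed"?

A rushed job could mislabel normal courters as impaired, because shaking for just the 12-hour night barely changes morning courtship. Your window lasted 16 hours, which is long enough to expect a strong deficit, so go ahead.

Hide the group names, divide each male's courting time by the time observed, and choose clips spanning the range. Your labels are accurate. Attributing the difference to sleep loss would require equal total shaking over a shorter window with the same finish, but practice videos make no such claim.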